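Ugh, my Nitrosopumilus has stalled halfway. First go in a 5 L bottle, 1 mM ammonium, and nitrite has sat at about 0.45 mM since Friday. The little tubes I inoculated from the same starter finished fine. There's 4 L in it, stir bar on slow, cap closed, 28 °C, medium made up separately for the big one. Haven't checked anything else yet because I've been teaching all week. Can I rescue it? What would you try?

Yes, probably, as Nitrosopumilus often restarts after a stall. Since the tubes finished, I'd suspect the separately made medium, especially its buffering. Measure pH and ammonium first, and repeat the nitrite on a fresh dilution in case the assay is saturating.

If pH has fallen to about 7 or below, bring it back to around 7.5 with sterile bicarbonate, 1 to 2 mM at a time. If the ammonium is gone, the bottle was simply underdosed, so top it up.

If both are fine, suspect peroxide or stirring, which some strains dislike. Add 0.1 to 0.5 mM sodium pyruvate, stop the stirrer and keep it dark. Loosen the cap too. Your headspace holds enough oxygen on paper, but transfer through 4 L is slow, so split it into shallower bottles if you can. Check that the stir plate hasn't been warming it.

Before treating it, set aside 20 mL portions: one untouched, one with pyruvate, one with iron and trace metals, and one mixed equally with the medium that worked. Recovery in the untouched tube points to the bottle conditions, while recovery only after an addition points to the medium.

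If nothing moves in a week, restart from your finished tubes at 10% in fresh medium and acid-washed glass, going through 500 mL first. Subculture those tubes today so they stay healthy.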